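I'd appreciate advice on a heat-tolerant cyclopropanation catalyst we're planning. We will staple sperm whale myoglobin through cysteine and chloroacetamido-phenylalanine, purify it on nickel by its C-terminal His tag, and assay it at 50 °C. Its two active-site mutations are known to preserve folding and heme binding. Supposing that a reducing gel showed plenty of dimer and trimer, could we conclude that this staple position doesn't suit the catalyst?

One would ordinarily wonder whether the active-site mutations had spoiled the fold, but you already know that they preserve it.

My hesitation is that you'd be inferring a design fault from material that has been through several steps while chemically reactive. Unwanted bonds can arise anywhere along that path, and the end product doesn't tell you where.

Your path includes a His tag and nickel resin, which together can give oligomers of myoglobin carrying this electrophile even at good positions. Whether the tag, resin or buffer is responsible hasn't been established. So that gel wouldn't justify your conclusion, and you might abandon a useful catalyst.

Keep the position and put a TAA stop before the tag. Purify by cation exchange at pH 6.0, eluting with a gradient to 500 mM NaCl, then incubate overnight near pH 8.5 and repeat the gel. Because even a complete staple can cut activity, make your decision from the melting temperature and turnover of that untagged preparation.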